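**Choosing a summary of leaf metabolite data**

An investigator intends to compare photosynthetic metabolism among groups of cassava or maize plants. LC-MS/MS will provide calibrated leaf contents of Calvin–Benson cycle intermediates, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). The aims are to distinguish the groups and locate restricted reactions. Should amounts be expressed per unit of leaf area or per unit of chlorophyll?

A quick analysis on either basis could exaggerate a restriction at SBPase. In these species, much of the measured SBP can remain unlabelled in ¹³CO₂ while other intermediates label heavily. In cassava, this can be about half after an hour. The reason is unknown, but such a signal cannot all represent a rapidly cycling intermediate. Standards do not expose the discrepancy, and neither denominator removes it. Totals remain reasonable for the other intermediates.

Begin by running each profile analysis twice, once including SBP and once excluding it. Rely on findings common to both. This costs almost nothing, although exclusion sacrifices information about SBPase.

When a finding depends on SBP or SBP:S7P, labelling is worth its expense. Enclose about three leaves per group at their growth light and temperature. Supply humidified 79% N₂, 21% O₂ and 420 ppm CO₂, changing to ¹³CO₂ after 1 minute. Freeze-clamp under illumination at 30 and 60 minutes. Compare the isotopologues of SBP, S7P and ribulose 1,5-bisphosphate with those of unlabelled controls. Poor labelling throughout calls for checking gas delivery and photosynthesis, then repeating the run.

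If SBP alone retains a large unlabelled share, omit it or estimate its active amount. The first estimate to try is f ≈ 1 − m₀, where m₀ is the fully unlabelled fraction after labelling plateaus. The adjusted ratio is (SBP × f_SBP)/(S7P × f_S7P). This is not an established correction, and it assumes that one pool turns over completely while the remainder stays unlabelled. Determine the fractions for every group, without borrowing values or expecting them to cancel.

Choose the denominator to suit the question, such as area for comparison with gas exchange. Then use total SBP where it labels like its neighbours, and otherwise omit it or present raw and adjusted values together. If labelling is unavailable, identify every conclusion that needs SBP as unvalidated.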